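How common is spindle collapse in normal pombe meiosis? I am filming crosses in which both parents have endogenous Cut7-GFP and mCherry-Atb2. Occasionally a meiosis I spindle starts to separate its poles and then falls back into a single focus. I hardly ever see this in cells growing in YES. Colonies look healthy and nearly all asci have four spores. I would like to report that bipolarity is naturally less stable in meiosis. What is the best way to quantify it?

You need a cross with untagged Cut7 before calling this natural. Losing bipolarity is what weakened Cut7 should cause, and a tagged motor can be adequate in mitosis while falling short in meiosis I. Four spores offer little reassurance, since abnormal spindles often finish dividing.

Keep the tubulin marker identical and film both genotypes in YES mitosis, mitosis on the mating pad, and meiosis I. The pad's vegetative cells tell you whether the medium contributes. Collect a stack each minute for three to four hours, following spindles to breakdown.

Count monopolar and collapsed spindles directly. Also split the traces into assembly, plateau and elongation, and compare length, duration and velocity within each. Aim for well over twenty zygotes, because zero collapses among n controls only puts their rate below roughly 3/n. Sixty clean controls get you to about 5%.

An excess in tagged zygotes points to the fusion. Base your stability claim on untagged cells, and measure Cut7 intensity only in phases that match them. Evidence covers few constructs, so any replacement tag needs the same test.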